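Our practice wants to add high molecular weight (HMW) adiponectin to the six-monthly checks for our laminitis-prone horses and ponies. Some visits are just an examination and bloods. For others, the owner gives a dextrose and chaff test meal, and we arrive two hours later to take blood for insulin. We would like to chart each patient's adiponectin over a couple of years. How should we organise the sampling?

Get the HMW adiponectin blood before the owner offers the test meal, even though that means arriving earlier. Ask for hay and concentrates to be withheld for three hours beforehand, and use the same preparation for the examination-only visits.

At your current arrival time, median HMW adiponectin across horses and ponies is roughly 20–50% above its resting level. A low patient could look reassuring on a test day, then seem to deteriorate at the next ordinary check. You can't just knock a percentage off, because individuals vary and about one in three shows no rise.

After the first draw, give the meal and take your usual two-hour sample for insulin and glucose. That later tube is also reasonable for total adiponectin, which doesn't detectably change, but any HMW-to-total ratio should come entirely from the first one.

Label every tube with its timing. When you can't get there before the meal, collect the HMW sample at rest on another day, and put only resting values on the chart.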